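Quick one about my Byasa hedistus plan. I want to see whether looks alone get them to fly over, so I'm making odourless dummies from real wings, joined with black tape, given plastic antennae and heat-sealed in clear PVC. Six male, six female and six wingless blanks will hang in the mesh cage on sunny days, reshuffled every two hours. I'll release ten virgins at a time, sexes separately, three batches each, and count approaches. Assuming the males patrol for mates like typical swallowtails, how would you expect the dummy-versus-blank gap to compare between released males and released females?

Let's start with what each sex is doing in the cage. A patrolling male searches by sight and inspects objects of roughly the right size, shape and colour, with scent mattering mainly at close range. Virgin females generally get found, so they have less reason to fly at another butterfly. Since we're counting approaches, sealing away odour should leave the relevant behaviour intact.

We might worry that PVC adds glare or cuts ultraviolet reflectance. To erase the response, though, it would have to hide the large dark silhouette and contrasting hindwing spots, and both remain visible through clear film. We might also expect the black tape to draw some males to the blanks. It could, but a narrow strip is a much smaller target than a full set of wings, so that should only trim the gap.

We should therefore expect a clearly larger dummy-versus-blank gap in males, with females making few approaches and showing a small gap or none. Males will probably inspect dummies of both sexes, often leaving quickly when no scent follows. We should compare approaches per model, since twelve winged dummies against six blanks would give a twofold difference in raw totals without any preference.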